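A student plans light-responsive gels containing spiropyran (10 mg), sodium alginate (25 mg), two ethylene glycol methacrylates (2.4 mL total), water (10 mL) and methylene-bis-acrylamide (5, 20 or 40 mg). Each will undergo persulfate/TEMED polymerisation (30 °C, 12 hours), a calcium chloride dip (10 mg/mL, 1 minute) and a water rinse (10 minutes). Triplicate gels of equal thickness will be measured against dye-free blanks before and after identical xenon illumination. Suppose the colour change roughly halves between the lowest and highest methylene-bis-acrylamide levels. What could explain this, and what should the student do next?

The calcium dip cross-links alginate into a second network, which could in principle hinder the dye. However, alginate is only about 0.2% of the mixture, against roughly 20% methacrylates, and every gel receives the same amount and the same dip. It might shift all the responses slightly, but is very unlikely to create a twofold difference.

Methylene-bis-acrylamide, by contrast, rises eightfold. The likely explanation is that a tighter covalent network swells less and leaves less room for spiropyran and merocyanine to interconvert. The student should next measure swelling and switching time courses, expecting less swelling and slower switching at 40 mg, then choose the lowest cross-linker level that gives adequate strength.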